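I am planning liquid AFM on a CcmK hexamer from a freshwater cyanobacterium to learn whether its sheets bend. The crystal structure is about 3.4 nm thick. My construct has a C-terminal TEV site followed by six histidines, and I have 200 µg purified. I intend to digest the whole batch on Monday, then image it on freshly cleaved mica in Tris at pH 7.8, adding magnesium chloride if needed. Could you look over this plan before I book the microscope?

Skip Monday's digest, and keep both the tag and the TEV linker. A flexible, positively charged tag can hold the sheet just above the negative mica, leaving it room to bend. Cleaved protein may not bind, and forcing it down with magnesium and extra protein can flatten the shape you want to measure.

Replace Tris with MES or phosphate at pH 6.5, without divalent cations. Mild acidity increases histidine charge, and these buffers favor extended curved carboxysome assemblies. Expect the C-terminal face to point down.

Deposit 50–100 ng, aiming for islands separated by bare mica. If nothing binds, try pH 6.0 or slightly more protein before magnesium. Rescan for up to an hour, without fixing the sample or averaging scans.

An island height roughly a nanometer above your 3.4 nm supports tethering. Take cross-sections through single patches and calculate slope as arctan(rim rise / horizontal distance).

The tether explanation is likely but unproven, so check any curvature with a different linker when you can. Bending on mica does not establish bending in cells.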